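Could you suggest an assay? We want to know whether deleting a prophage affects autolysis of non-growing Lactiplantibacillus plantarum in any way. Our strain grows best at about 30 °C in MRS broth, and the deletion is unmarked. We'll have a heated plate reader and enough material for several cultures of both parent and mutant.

"In any way" is a broad question to put to resting cells. A component can seem dispensable simply because nothing is taxing it. Human cells short of one export protein move light cargo loads almost normally and lag under heavy ones, probably because a related protein copes only up to a point.

Your light load would be plain buffer at the growth optimum, where both strains might barely lyse and the deletion would look harmless. The customary accelerator, Triton X-100, has its own drawback. In one Lactococcus lactis family it hides a difference that plain buffer reveals at 37 °C but not at 30 °C, possibly because the difference involves the membrane. For your species that is only a suspicion.

To check it, harvest at least three independent cultures per strain at OD600 0.6. Wash and resuspend to about 0.7 in 50 mM potassium phosphate, pH 7.0. Test each with and without 0.05% Triton at both 30 and 37 °C, reading every 15 minutes. Treat detergent-free 37 °C as a main comparison, and repeat on another day.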